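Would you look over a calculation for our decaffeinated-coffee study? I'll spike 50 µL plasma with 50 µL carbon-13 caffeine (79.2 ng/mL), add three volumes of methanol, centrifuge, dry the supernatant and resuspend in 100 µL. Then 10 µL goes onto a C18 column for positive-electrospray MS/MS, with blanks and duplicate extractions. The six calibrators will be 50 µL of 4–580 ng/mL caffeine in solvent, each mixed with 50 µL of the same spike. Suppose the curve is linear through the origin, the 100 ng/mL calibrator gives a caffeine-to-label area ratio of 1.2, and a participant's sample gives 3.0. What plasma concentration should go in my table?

Let's follow the caffeine from the tube. We start with 50 µL of plasma and add 3.96 ng of label. Each calibrator also has 50 µL of sample and 3.96 ng of label, so the same area ratio means the same starting concentration in both. The 100 ng/mL calibrator holds 5 ng of caffeine, giving an expected ratio of about 1.26, comfortably close to the observed 1.2.

Next we add methanol. Caffeine is only weakly protein-bound and is released as the proteins precipitate, but some stays in the wet pellet, and more may be lost during drying and resuspension. In the electrospray source, plasma components may then suppress its signal. The solvent calibrators escape these effects, so could we be underestimating? Only if caffeine and label are affected differently. The label is mixed in before extraction, and carbon-13 caffeine extracts, elutes and ionises essentially identically. If we lose half of each, the ratio stays put. The resuspension and injection volumes cancel in the same way.

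At the detector, we should ask whether anything else feeds either channel. Paraxanthine and the other dimethylxanthines are 14 mass units lighter, so they are not counted as caffeine. Natural heavy isotopes of caffeine could contribute to the label channel, but that is negligible with the usual triple label, and substantial overlap would bend our curve. Unlabelled caffeine in the spike would lift the intercept. A straight line through the origin argues against both.

So we take 3.0 divided by 1.2 and multiply by 100 ng/mL, which gives 250 ng/mL, well within the calibrated range. That is the plasma concentration for your table, with no further dilution or recovery correction.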